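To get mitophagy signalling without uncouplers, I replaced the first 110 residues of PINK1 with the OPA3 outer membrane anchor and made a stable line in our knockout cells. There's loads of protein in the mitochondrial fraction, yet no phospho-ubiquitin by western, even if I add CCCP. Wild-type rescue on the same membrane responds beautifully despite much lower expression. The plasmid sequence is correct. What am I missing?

My best bet is the anchor itself. Wild type stalls in the TOM import complex upon depolarization, which promotes dimerization and autophosphorylation. The OPA3 anchor probably bypasses that step, so the fusion can accumulate without giving detectable phospho-ubiquitin, even with CCCP. Anchored PINK1 can recruit Parkin in some settings, perhaps through high expression or feedback amplification, so check this in your cells.

Put the HSP60 presequence (residues 1 to 27) on the same fragment to route it through TOM. Keep everything from Ile111, which starts a helix needed for activation. Compare it with your fusion, wild type and kinase-dead D384A after three hours of DMSO or 10 µM CCCP. Blot for phospho-ubiquitin and check autophosphorylation on a Phos-tag gel. If the HSP60 version responds, the fragment is fine and targeting is the likely problem. It still needs depolarization, so it is only a control.

The stable line could also have selected against activity. Transfect your plasmid transiently into fresh knockout cells, with and without Parkin, and blot at 24 hours. If it works, titrate expression and rebuild the line with doxycycline control.

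To exclude misplaced protein, treat fresh, intact mitochondria with about 20 to 50 µg/ml proteinase K for 20 minutes on ice, with and without Triton. Without detergent, the fusion should disappear with TOM20 while TIM23 and HSP60 stay protected. Also check solubility in 1% Triton. If it stays in the pellet, suspect aggregation and lower the expression.

For signalling without uncouplers, you could add an inducible dimerization domain, or recruit FKBP-tagged PINK1 lacking residues 1 to 110 to an FRB-FIS1 anchor with rapalog. Both still bypass TOM and may fail the same way, so confirm phospho-ubiquitin as well as Parkin recruitment before making another line.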